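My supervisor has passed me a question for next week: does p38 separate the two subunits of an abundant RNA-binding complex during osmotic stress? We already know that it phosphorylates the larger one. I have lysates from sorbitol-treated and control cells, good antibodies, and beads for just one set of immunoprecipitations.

I could wrongly report "nothing happens" by rushing to precipitate the large subunit. If p38 occupies a hundredth of the complexes, even dramatic changes there would disappear among the rest.

My beads should therefore go to total p38. Provided the complex stays attached, I'll blot all three proteins and compare small/large subunit ratios across treatments. A lower ratio with unchanged large/p38 means the kinase-bound pool has a different makeup, through partner loss or a preference for lone subunits. If both drop equally, p38 is just holding less complex.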